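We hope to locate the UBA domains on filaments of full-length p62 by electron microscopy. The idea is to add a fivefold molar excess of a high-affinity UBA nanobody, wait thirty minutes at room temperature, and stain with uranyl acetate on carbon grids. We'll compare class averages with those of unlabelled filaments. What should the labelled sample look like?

Mapping by decoration takes for granted that a structure withstands having a label on every subunit. Assemblies held together noncovalently needn't, even if the label lands nowhere near the known contacts. You may see filaments with a fringe of extra density, but you may instead see far fewer filaments and a background of small particles. It would be easy to blame the grids and spend weeks adjusting the stain.

The reason to take this seriously is that a UBA nanobody can disassemble p62 although the PB1 domain that builds the filament is intact. Large particles become scarce, and on a sizing column the protein runs late, close to a PB1 mutant. Only one nanobody is known to do it, and how is unclear, so I can't predict yours.

Before collecting a dataset, titrate nanobody against fixed p62 up to your fivefold excess, and count large particles per field on identically prepared grids. Run the same mixtures by size exclusion beside p62 K7A/D69A. If filaments dwindle while full-length p62 reappears near the mutant, the label is taking them apart, and you should screen for one that preserves them.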